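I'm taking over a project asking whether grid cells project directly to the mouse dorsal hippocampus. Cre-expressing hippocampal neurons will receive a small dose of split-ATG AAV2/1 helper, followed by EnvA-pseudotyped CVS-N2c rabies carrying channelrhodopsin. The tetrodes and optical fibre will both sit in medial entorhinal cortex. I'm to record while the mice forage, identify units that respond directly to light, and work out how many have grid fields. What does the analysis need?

One thing to consider with this virus combination is labelling that doesn't depend on Cre. It produces up to about 20 cells around the hippocampal injection, and because they lack clear helper-tag staining, they get mistaken for inputs. If I were drawing conclusions from a few dozen local cells, I'd have to test them by subtracting the highest count from matched no-Cre mice.

But all my light delivery and recording will be in medial entorhinal cortex. That region stays free of the background, even when the helper injection is larger and of higher titre. Stray labelled cells in the hippocampus won't be among my recorded units, and subtracting for them would only throw away real projection neurons.

The routine work is enough, then. I'll require reliable, short-latency light responses with waveforms matching the spontaneous spikes. At histology I'll confirm the electrode tracks and check that entorhinal cells lack the helper tag, as for any distant input region. I'll classify grid cells by our normal criteria and report their uncorrected fraction among the light-responsive units.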